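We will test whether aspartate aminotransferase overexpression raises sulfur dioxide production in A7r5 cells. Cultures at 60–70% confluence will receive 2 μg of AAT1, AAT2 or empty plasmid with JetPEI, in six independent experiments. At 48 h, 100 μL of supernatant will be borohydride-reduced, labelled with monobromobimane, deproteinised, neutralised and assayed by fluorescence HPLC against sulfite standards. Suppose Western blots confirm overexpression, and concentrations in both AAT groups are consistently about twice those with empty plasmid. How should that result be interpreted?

Dissolved sulfur dioxide exists mainly as sulfite and bisulfite, and borohydride reduction also releases reversibly bound forms. The HPLC value therefore reflects the total that has accumulated in the medium. The empty plasmid cultures share the medium, DNA dose, transfection reagent and sample processing, so they provide the appropriate baseline.

Because the readout is a concentration, we should consider whether the AAT wells could simply contain more cells. To explain the result, they would need to average about twice as many cells as the controls over the collection period. All cultures start at 60–70% confluence, leaving room for only a roughly 1.5-fold increase before crowding slows growth, and the controls will be growing too. A twofold gap would require heavy cell loss confined to the empty plasmid wells in all six experiments, which is implausible with matched transfections and would be obvious under the microscope. Nor is there reason to expect either enzyme to drive rapid proliferation, since sulfur dioxide tends to restrain smooth muscle growth. Modest differences in cell number could shift the exact ratio but would not account for a doubling.

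We will report each AAT group relative to its matched control, with a confidence interval across the six experiments. With overexpression confirmed, the result will mean that both AAT1 and AAT2 increase sulfur dioxide production in A7r5 cells, roughly doubling its concentration in the medium at 48 h.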